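Fifty millimolar phosphate makes the enzyme KPC-2 look several times less efficient than it does in dilute HEPES. The buffer competes with substrate, probably by sitting in its binding pocket, and yet the kinetic curves fit beautifully.

Microscopists meet something similar when they soak tissue in concentrated iohexol to make it transparent. It dims dyes such as fluorescein, for unknown reasons. In each case, something added in bulk to permit a measurement changes what gets measured.

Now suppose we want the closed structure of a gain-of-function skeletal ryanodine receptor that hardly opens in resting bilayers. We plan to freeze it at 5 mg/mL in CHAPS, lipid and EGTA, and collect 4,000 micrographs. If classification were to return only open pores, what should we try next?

Ask what surrounds every particle. A tiny influence, multiplied by abundance, can move an equilibrium. Our counterpart to phosphate and iohexol is the detergent, and overlooking it could convince us that this mutant cannot close.

For this particular receptor, the preparation can act as an activator, probably through CHAPS, opening a sensitized mutant while leaving wild type shut. We can't dilute freely, because the protein must stay soluble. So compare both channels in bilayers with 2 mM ATP at 40 nM free calcium. If the mutant opens far more, budget for an open majority. Then try calcium-free calmodulin, which can yield a closed minority, though that rests on one mutation. Classify a pilot dataset, and judge its fractions only beside identically prepared wild type.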